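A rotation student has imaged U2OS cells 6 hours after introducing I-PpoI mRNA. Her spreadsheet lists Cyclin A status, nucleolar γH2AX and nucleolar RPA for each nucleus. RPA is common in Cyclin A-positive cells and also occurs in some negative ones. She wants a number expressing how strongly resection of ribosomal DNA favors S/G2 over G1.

Let F(t) be RPA-positive damaged cells divided by all damaged cells at time t. Given comparable cutting, the preference is D(t) = F(t, S/G2) − F(t, G1).

The first term rises within 2 hours. The second rises from roughly 4 hours, depending on the line, perhaps because recutting makes breaks persist. Hence D(6) subtracts a delayed G1 response and can understate the initial preference.

It follows that she should sample at 0, 1, 2, 4 and 6 hours, quote D at 1–2 hours, and report the later G1 rise separately.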